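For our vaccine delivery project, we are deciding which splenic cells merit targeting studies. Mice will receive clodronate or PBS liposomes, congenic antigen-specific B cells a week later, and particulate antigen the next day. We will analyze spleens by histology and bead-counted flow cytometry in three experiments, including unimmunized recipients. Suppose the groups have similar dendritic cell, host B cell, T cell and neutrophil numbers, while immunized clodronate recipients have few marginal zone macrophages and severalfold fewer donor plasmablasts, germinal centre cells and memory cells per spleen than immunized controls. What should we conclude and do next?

We are tempted to conclude that marginal zone macrophages capture the particles and help B cells respond. Similar dendritic cell, T cell and neutrophil numbers argue against lasting, indiscriminate depletion, although they do not establish normal function. Bead counting rules out a mere shift in proportions, and three experiments make a bad set of injections unlikely.

Yet plasmablasts, germinal centre cells and memory cells all fall together, which suggests an early shared cause. For that cause to be antigen handling, comparable numbers of donor B cells must have reached the spleen and survived there. We transferred them into tissue already altered by clodronate, and they enter the white pulp through the very region it disrupted. Normal host B cell numbers offer little reassurance, since many of those cells were already in place. Severalfold poorer seeding could produce our whole result with each donor cell responding normally. We cannot yet say whether that happened, but our unimmunized recipients should tell us without any new mice.

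Even with equal seeding, we risk choosing the wrong population. Clodronate also removes CD169-positive metallophilic macrophages, which are slow to return and well placed to pass antigen into follicles. Marginal zone B cells can also decline without much changing the total B cell count. Nothing measured so far shows which of these cells handles our particles.

For now, we conclude only that clodronate pretreatment reduces the splenic donor response. We will first compare donor numbers and follicular location in unimmunized clodronate and PBS recipients, and express each immunized group's output relative to its own baseline. If the deficit disappears, these data give us no reason to target macrophages. If it persists, we will trace fluorescent particles over the first hours after injection, staining for SIGN-R1, CD169 and marginal zone B cells, and take forward the population that captures antigen in controls and is lost after clodronate.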